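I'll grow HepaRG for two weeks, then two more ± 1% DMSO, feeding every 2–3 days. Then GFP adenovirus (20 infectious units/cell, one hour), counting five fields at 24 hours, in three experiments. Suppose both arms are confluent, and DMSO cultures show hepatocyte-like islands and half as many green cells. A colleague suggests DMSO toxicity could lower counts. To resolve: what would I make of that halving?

For toxicity to explain the halving, DMSO would have to remove about half the cells or leave much of the monolayer too sick to express GFP. HepaRG cells are routinely differentiated for two weeks in about 1.7–2% DMSO, so 1% is a mild exposure. Some cells may be lost when it is first added, but damage on the required scale should leave gaps, rounded cells and debris. Here both arms are confluent, and the treated cultures have formed hepatocyte-like islands, which is their normal healthy response. Cells in those islands are small and tightly packed, so a treated field is unlikely to hold only half as many cells. Toxicity is therefore not a credible explanation for a twofold drop.

Both arms are the same age and have the same feeding schedule, virus dose and exposure time. A count at 24 hours mainly reflects the initial round of entry and reporter expression. Differentiation could plausibly reduce entry, because polarised cells tuck the adenovirus receptor CAR into junctions where virus in the medium reaches it poorly, although green cell counts do not identify the step affected.

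If the halving is consistent across the three experiments, I would take it as a real difference in susceptibility: DMSO-differentiated HepaRG cultures are about half as readily transduced by this adenovirus at this dose.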